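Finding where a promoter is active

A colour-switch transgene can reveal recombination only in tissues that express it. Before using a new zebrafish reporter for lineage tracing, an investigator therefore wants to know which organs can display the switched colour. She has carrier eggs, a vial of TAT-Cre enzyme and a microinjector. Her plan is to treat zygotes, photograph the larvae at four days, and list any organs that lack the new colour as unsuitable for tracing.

An organ can lack the new colour simply because it received too little Cre. Injected protein is never replenished, which probably explains why the 50–100 pg familiar from mRNA work produces no visible switching. At 0.5 ng most larvae are mosaic, and their gaps could be mistaken for limits of the reporter.

The survey should therefore begin at 1 ng. Concentration in µg/µL equals dose in ng divided by volume in nL, so a 1 nL injection into the cell requires 1 µg/µL, freshly diluted on ice. About two thirds of carriers should be healthy and fully converted, and two should be injected for each larva wanted.

Both colours must be examined, beside uninjected and mock-injected siblings. Tissue retaining the original colour suggests incomplete recombination, and if most larvae are healthy but mosaic, the dose should be doubled. Only fully converted larvae belong in the organ survey.

These doses derive from a single reporter and protein lot. For a new locus, comparing 0.5, 1, 2 and 5 ng identifies the best yield.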